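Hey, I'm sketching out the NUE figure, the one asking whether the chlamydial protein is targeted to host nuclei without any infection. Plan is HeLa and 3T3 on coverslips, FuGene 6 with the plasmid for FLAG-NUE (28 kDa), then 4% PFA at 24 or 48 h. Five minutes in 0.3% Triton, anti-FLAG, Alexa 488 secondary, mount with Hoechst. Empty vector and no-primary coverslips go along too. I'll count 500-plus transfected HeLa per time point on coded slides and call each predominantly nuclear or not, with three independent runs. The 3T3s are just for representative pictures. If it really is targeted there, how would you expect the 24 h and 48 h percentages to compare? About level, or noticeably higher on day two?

About level, I'd expect, with a clear majority of transfected cells scored as nuclear at both times. Nuclear import works over minutes to an hour or so, and by 24 h most positive cells will have been making the protein for many hours. The distribution should already have settled. Day two may change the brightness or the number of positive cells, but you're scoring a fraction of the transfected ones, so neither should move it much.

I did pause over the size, since 28 kDa is small enough to slip through nuclear pores unaided. But diffusion runs both ways, so on its own it gives signal across both nucleus and cytoplasm, much like free GFP. Those cells would go in your "not predominantly nuclear" bin. To get a bright nucleus against a dim cytoplasm, the protein has to be imported or held there by binding, and either means it concentrates in host nuclei without infection, which is what the figure asks.

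With 500 cells, the counting error is roughly one to two percentage points per sample, and variation between transfections will probably be larger, so I wouldn't read anything into a few points either way. Plot the two HeLa time points with all three runs visible, and put the 3T3 pictures and control panels beside them. Two similarly high percentages would say that localisation is established by day one and maintained through day two.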